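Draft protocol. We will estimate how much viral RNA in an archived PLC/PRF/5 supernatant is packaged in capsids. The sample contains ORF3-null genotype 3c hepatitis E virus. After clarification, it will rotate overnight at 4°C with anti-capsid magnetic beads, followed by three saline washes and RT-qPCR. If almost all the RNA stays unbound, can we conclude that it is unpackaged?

Comments. This design equates failure to bind from outside with absence. A concealed target gives the same reading as a missing one, because the probe meets neither. Deep cells in whole flatworms can look short of an RNA that they contain, until a clearing treatment improves labelling, possibly by loosening the tissue.

Here the beads are the probe, and a lipid envelope conceals the capsid. Although ORF3 normally drives envelopment, PLC/PRF/5 cells release near wild-type amounts of enveloped particles without it. They are shielded from neutralizing antibodies, so expect them to escape capture too, and packaging to be underestimated. Amend the draft before drawing that conclusion:

1. Add one volume of 10% sodium deoxycholate to nine of supernatant, keeping a mock-treated aliquot.
2. Incubate for 2 hours at 37°C.
3. Spin through a 50 kDa ultrafilter at about 3,300 × g for 10 minutes, and keep the retained material.
4. Capture both preparations, including irrelevant-antibody controls. A specific gain after stripping would identify RNA that was packaged all along.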